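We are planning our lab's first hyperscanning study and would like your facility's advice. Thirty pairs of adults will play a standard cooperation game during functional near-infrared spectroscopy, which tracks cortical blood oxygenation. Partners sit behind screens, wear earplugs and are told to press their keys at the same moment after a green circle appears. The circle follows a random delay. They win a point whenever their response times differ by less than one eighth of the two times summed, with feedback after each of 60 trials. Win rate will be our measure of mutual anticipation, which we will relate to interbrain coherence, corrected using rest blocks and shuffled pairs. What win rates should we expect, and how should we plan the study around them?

Before guessing a win rate, I want to see what happens to two people who ignore each other completely. Both see the same circle and press after an ordinary reaction time, say 300 milliseconds. Their times sum to 600, so the allowed difference is 75 milliseconds. If each varies with a standard deviation of 50 milliseconds, their difference has a standard deviation of about 71. They win roughly 70% of trials with no anticipation at all. With standard deviations of 40 or 70, that becomes about 80% or 55%. These inputs are my assumptions about typical reactions, but the baseline they imply is clearly substantial. Experimental results are mixed, however, on whether pairs really win this easily just by reacting.

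Could partners be signaling instead? Screens and earplugs make that unlikely, and the random delay prevents them from timing the cue. That leaves feedback as their means of adjusting to each other. Yet wins can also rise because each person becomes steadier with practice, or because slower responses widen the window. At 500 milliseconds it is 125, which helps unless variability grows proportionally. Two naturally similar, consistent responders will look like excellent cooperators.

Do the planned corrections cover this? Rest blocks and shuffled pairs are applied to coherence, leaving win rate untouched. Worse, similarly attentive partners may have similar evoked blood responses, so coherence could correlate with winning without any mutual prediction.

Sixty trials also leave about six percentage points of sampling error per pair, and thirty pairs can reliably detect only correlations near 0.5. A small true contribution from coordination could easily disappear.

I therefore expect roughly 60 to 80% wins, and I am fairly confident that most would occur without cooperation. I'll advise replacing raw win rate with each pair's excess over its own chance rate, obtained by rescoring one partner's responses against the other's from nearby trials. That preserves their speeds, variability and slow drift. Since it also removes any stable shared strategy, they should first run a behavioral pilot against blocks without partner feedback, and book the scanning only if cooperation measurably beats that baseline.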